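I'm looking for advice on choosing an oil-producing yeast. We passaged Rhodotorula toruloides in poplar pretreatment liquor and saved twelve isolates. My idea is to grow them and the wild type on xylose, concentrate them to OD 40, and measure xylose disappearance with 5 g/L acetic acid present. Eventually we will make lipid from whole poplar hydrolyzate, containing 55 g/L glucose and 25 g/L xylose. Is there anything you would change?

Yes, add a matching set of inocula grown on glucose. In your hydrolyzate, the yeast will largely use glucose first and must then start up xylose metabolism under stress. An isolate that gained a quicker start could look ordinary, or worse than wild type, when you induce it beforehand. Passaging in xylose-rich liquor does not rule that out. The idea rests on slim evidence from another yeast, so check it this way.

1. Grow all thirteen strains in one defined base with either 50 g/L glucose or 50 g/L xylose.
2. Harvest at equivalent growth stages and confirm that sugar is left, because cells that finish their glucose may lose repression.
3. Wash without sugar and assay immediately, with and without acid, at equal pH and aeration.
4. Compute uptake as xylose consumed / (hours × mean biomass), from inoculation to a common time before any culture runs out.
5. Compare isolates with wild type within each preculture, and test for a strain × preculture interaction before averaging.

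Where the orders disagree, advance the glucose-grown leaders. Confirm their volumetric uptake and lipid production in poplar hydrolyzate.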